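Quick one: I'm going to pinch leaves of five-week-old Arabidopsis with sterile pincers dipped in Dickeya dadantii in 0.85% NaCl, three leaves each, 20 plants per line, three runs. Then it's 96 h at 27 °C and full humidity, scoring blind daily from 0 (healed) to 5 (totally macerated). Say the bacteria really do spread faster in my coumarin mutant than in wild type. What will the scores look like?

The pinch will leave a small crushed patch, which could be mistaken for an early lesion. To distort your comparison, though, that damage would have to spread or differ markedly between lines. A little 0.85% saline and four humid days at 27 °C should not make a sterile wound turn into advancing soft rot, which comes from Dickeya's pectin-degrading enzymes. Both lines get the same injury, so I'd expect at most a little noise at the bottom of the scale. A few saline-only pinches on each line will show you that baseline.

The scale also has a ceiling, so the lines could converge if most leaves are fully macerated by 96 hours. Daily scoring should catch the separation before that happens.

Your mutant should therefore score higher, reaching each stage sooner and having more leaves in the 3–5 classes, while wild type keeps more healed or localised lesions. Expect both to be low and similar at 24 hours, with the clearest gap probably at about 48–72 hours. It should persist at 96 hours unless wild type also approaches 5. Individual leaves will overlap, but the mutant's distribution should shift upwards.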